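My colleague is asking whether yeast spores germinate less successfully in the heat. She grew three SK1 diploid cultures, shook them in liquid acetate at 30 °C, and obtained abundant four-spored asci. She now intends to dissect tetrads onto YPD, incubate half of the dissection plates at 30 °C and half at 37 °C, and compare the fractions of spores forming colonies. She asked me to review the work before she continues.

The spores were made at 30 °C, and they meet the higher temperature only after dissection. Her liquid cultures are therefore a suitable source of tetrads.

Shaken acetate becomes a concern when sporulation itself takes place near the strain's upper limit. There it can nearly fail while acetate agar still works. SK1 is comfortable at 30 °C, as her abundant asci confirm, so she has no reason to remake the spores.

She should continue as planned. From each culture, she can lightly digest the ascus walls and dissect about 24 tetrads for each germination temperature. Splitting every culture between the two treatments ensures that both receive spores with the same history. Viability is the number of colonies divided by the number of spores placed, and the comparison should be made within each culture before averaging.

She should also inspect empty positions under the microscope, since a spore can germinate and then stop dividing. Her conclusion will apply to spores from complete tetrads, because dissection leaves out the incomplete asci.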